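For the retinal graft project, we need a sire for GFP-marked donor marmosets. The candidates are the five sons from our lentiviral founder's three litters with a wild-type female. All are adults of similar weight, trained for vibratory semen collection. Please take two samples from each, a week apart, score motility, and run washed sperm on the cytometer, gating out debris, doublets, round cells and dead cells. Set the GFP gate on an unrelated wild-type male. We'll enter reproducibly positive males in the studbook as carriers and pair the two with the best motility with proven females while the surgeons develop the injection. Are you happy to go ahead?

I'm comfortable with the collections, but less so with calling a male a carrier because some of his sperm are green. Marmoset littermates share a placental circulation and routinely exchange blood-forming cells. Whether they also exchange germ cells to any useful extent is much less certain, but a wild-type son with a transgenic twin might produce a minority of sperm from that twin's lineage. He would be positive in both weeks, and an unrelated control would not reveal why. If he also had the best motility, we could choose a sire who rarely transmits GFP and find out only after five-month pregnancies.

A twin's white cells in the semen bother me less, because the round-cell and doublet gates should remove them. Washing, dead-cell exclusion and the wild-type gate should deal with most loose fluorescence and autofluorescence.

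Could the positive fraction settle it? I doubt it. Developing spermatids share protein through cytoplasmic bridges and then shed most of their cytoplasm, so glowing and carrying the gene need not coincide. A true carrier with weak expression could show the same small positive tail as a chimera, or look negative. Blood genotyping wouldn't help, since blood is the tissue most likely to contain the twin's cells. Sperm DNA would be more informative, because a son who inherited one autosomal insertion should have about half a copy per haploid genome, and more with several insertions.

I'll go ahead with the collections and cytometry, and use part of each sample for swim-up and digital PCR of GFP against a single-copy autosomal gene. I'll also hold each studbook entry until cultured skin fibroblasts, which should be largely free of blood-derived cells, confirm that the transgene is the male's own. Among confirmed sons with roughly half a copy or more per sperm, the two with the best motility get the females.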